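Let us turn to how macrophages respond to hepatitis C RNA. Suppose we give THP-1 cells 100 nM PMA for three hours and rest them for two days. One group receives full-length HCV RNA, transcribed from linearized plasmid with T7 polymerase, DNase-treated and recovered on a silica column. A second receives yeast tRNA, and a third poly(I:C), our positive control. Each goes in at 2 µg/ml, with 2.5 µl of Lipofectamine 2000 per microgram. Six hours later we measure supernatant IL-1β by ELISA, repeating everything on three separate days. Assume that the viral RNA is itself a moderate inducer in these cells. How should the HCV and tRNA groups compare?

We need two things to get IL-1β into the supernatant: a supply of pro-IL-1β and active caspase-1 to process it. PMA-differentiated THP-1 cells generally retain some precursor after resting, and RNA sensing can induce more. Lipofectamine delivers the RNA to endosomes and the cytosol, and six hours is a reasonable window for release. Yeast tRNA is short, heavily modified and largely lacks a 5′ triphosphate, so we expect it to stimulate poorly.

Could something travelling with the HCV RNA be responsible instead? Endotoxin from the plasmid preparation is one candidate, but the template is a small input that passes through transcription and column washing before being diluted into medium. Residual endotoxin would mainly add priming. DNase and the column should also leave little DNA long enough to activate AIM2. T7 polymerase does make double-stranded by-products that silica will retain, and these could add to the response. However, we have assumed that the viral RNA is itself active, so such contaminants would widen the gap. To erase it, they would have to suppress secretion or kill the cells very early, which is unlikely at carry-over levels. They would matter more if we were trying to assign the activity to a particular viral sequence.

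We should also consider the lipid, since 5 µl per ml can stress macrophages and release some IL-1β. Both groups receive the same lipid and RNA mass, though, so that background should be broadly similar. It would have to approach the cells' maximum output to hide a moderate inducer, and a poly(I:C) response well above tRNA would show that we have room.

We therefore expect clearly more IL-1β from the HCV group than from the tRNA group, with tRNA at or near the transfection background. Absolute concentrations may shift between the three days, but that ordering should hold.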